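An unstained nematode larva might seem to lack the protein being sought. Yet antibodies enter only after its cuticle is partly digested, and strains need very different digestion times, for unknown reasons. A blank can mean that nothing got in, as it can in any test conducted across a barrier.

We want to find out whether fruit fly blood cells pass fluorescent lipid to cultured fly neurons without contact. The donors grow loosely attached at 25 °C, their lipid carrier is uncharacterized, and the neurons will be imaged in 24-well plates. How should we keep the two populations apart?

Whatever separates the cells may also stop their cargo. The customary 0.4 µm insert would act as the cuticle, with the carrier as the excluded antibody, and dark neurons could falsely imply a need for contact. Such inserts can miss transfer from mammalian neutrophils, possibly by retaining large vesicles or droplets. In flies this is only a suspicion.

We need not digest this barrier, because we can bypass it. Pair the inserts with unfiltered medium conditioned for about 24 hours by labeled, washed donors. Spin at 300 × g for five minutes, retain floating lipid, confirm that no cells remain, and apply 500 µL per well. Transfer from medium alone would point toward large carriers.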